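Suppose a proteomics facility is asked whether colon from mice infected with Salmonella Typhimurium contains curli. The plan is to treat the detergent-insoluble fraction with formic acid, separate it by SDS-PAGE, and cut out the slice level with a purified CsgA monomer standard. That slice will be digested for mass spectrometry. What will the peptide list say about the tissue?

Work backward from the spectrometer. Peptides come from protein in the slice, and CsgA reaches that slice only after leaving its fiber. The signal therefore depends on the amount present multiplied by the fraction recovered as monomer. Either factor can empty the list.

On immunoblots of such colon, a single acid treatment leaves anti-curli signal atop the well, although purified curli yields monomer and dimer. That behavior is known from blotting, but anything left in a well also misses your slice.

Why does it stay there? Probably the fibers are only partly depolymerized and remain too large to migrate. Bands do appear after three rounds, but differing curli abundance between samples could also explain that contrast. The decision holds either way, because the standard cannot vouch for recovery from tissue.

It follows that you need a workable extraction and a view of the well. In a hood, add 500 µL of 90% formic acid to the washed pellet from 50 mg of tissue, freeze at −80°C for 1 hour, and lyophilize for 24 hours, three times altogether. Immunoblot a parallel lane with its well attached, beside uncolonized tissue, and enter slices lacking CsgA peptides as "CsgA not detected."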